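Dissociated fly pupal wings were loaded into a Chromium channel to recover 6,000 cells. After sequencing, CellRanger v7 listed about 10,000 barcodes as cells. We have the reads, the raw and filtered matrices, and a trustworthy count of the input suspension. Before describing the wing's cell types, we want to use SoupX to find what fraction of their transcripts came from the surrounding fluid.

Every droplet samples ambient RNA, whether or not it holds a cell. Suppose some markers make up a share s of that RNA. A cluster that does not express them, with N total UMIs and contamination ρ, should show m = ρNs marker counts. Hence ρ = m/(Ns).

For intact cells, ρ is commonly 0.1 or less. For empty droplets, m is about Ns, so ρ approaches one. If the 4,000 extra calls are largely empty, they can pull the library's estimate up severalfold, and correction will remove real transcripts.

Such barcodes must therefore go before estimation. Having little RNA, they form a low peak on a log UMI histogram. If one appears, use `--force-cells=7200` to keep the highest-count barcodes, 20% beyond the target. A surviving piece of that peak shows the cap has cleared the good cells; otherwise, raise it. Drop barcodes below the library's trough unless they carry distinctive markers, recluster, and rerun SoupX with the whole raw matrix.

This explanation is likely but unproven, so check that ρ stays steady across nearby caps.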